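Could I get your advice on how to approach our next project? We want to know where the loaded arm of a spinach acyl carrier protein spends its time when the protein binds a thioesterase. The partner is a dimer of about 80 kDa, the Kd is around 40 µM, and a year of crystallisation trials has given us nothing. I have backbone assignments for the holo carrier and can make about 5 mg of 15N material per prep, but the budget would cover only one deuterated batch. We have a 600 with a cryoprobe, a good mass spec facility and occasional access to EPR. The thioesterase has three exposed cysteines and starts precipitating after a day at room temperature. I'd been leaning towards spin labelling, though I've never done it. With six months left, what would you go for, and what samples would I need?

I'd start with a simple binding titration. Spin labelling the carrier's arm is feasible, but a label replaces the acyl cargo, and mapping it onto the thioesterase would need assignments you don't have. Use it only as a supporting experiment, and make crosslinking with mass spectrometry your main route to where the arm contacts the partner.

First, make catalytically inactive thioesterase and use Sfp to load apo 15N carrier with a nonhydrolysable acyl-CoA analogue. Compare holo and loaded HSQCs, then titrate 100 µM carrier with up to 400 µM thioesterase sites (about 90% bound, so expect broadening). Pocket shifts returning towards holo positions suggest chain exit. Use fresh samples at 15 to 20 °C.

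In parallel, load unlabelled carrier with a reactive pantetheine probe for the active enzyme, or a diazirine probe to survey other contacts. Crosslinks show places visited, but not occupancy.

For occupancy, follow a methyl 13C labelled acyl chain by HMQC. Then measure PREs to it from MTSL on two or three thioesterase variants, each with one exposed cysteine and a diamagnetic control. This keeps your cargo intact, but check that the cysteine substitutions preserve activity.

If you do put MTSL on the arm, record that sample, then reduce it with fivefold ascorbate for the control. The acetylated analogue may make the arm stick to the carrier and split nearby peaks. Check the control against holo for single, barely shifted peaks.

Save deuteration until month three, when you'll know whether bound spectra need it.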